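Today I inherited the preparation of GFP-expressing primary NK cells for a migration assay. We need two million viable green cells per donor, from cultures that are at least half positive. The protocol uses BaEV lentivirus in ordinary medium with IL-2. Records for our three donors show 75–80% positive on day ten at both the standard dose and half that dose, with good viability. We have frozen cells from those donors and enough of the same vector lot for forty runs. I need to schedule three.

My first question is whether delivery limits this job. It often does with primary NK cells, when a scarce vector in thin medium leaves only a small minority modified. With an envelope such as BaEV, whose receptors they express, I would then use methylcellulose at about 3 centipoise for a 24-hour exposure and hope for a severalfold improvement.

Here, however, three quarters of the cells are already positive, and halving the dose changes nothing. Transduction has reached a plateau comfortably above our requirement. The readings come from day ten, so carried-over GFP is an unlikely explanation. I am also using the same donors and lot, with vector to spare. Calibrating a new medium would solve no problem we have.

I will follow the existing protocol. At 75% positive, two million green cells requires about 2.7 million viable cells at harvest, so I will aim for 3.5 million to cover handling losses. I will work back from each donor's recorded expansion to set the starting number, include an untransduced gating control, and confirm GFP and viability on day ten.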